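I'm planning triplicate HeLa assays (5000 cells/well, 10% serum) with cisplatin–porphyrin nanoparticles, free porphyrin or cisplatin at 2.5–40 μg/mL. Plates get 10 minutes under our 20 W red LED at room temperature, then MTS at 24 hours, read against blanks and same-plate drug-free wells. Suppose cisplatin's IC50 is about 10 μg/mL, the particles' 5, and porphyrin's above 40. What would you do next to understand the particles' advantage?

My first question is what the twofold difference is measured per. If 5 μg/mL means total particle mass, only part is cisplatin, so the advantage per platinum is greater than twofold. I would measure loading and replot in molar platinum and porphyrin. Cisplatin's 10 μg/mL is about 33 μM, which is plausible for HeLa at 24 hours.

Next I wonder about the lamp. A 20 W LED could warm a plate, but ten minutes starting at room temperature is unlikely to cause heat injury unless it is very close, and the drug-free wells share that exposure. Porphyrin colour could also add to the MTS signal, but that would make the particles look less toxic, so it would not create their advantage. Compound-containing blanks would cover it.

What I cannot tell is whether light contributes, because every plate is illuminated. It is tempting to credit photodynamic killing plus chemotherapy, yet free porphyrin does little even under the lamp. It may aggregate, bind serum, enter cells poorly or absorb weakly at the LED's wavelength. The particles might rescue its activity, or they might simply deliver more platinum, which could easily account for a twofold shift.

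So I would next run matched illuminated and dark plates, with the same time at room temperature and the same interval between dosing and illumination. I would include the particles, each free component and a free mixture at the particles' ratio, extending doses below 2.5 μg/mL. If the advantage persists unchanged in darkness, I would measure cellular and DNA-bound platinum by ICP-MS. If light increases it, I would measure porphyrin uptake and singlet oxygen production. If the free mixture matches the particles, the combination is sufficient without packaging. Until then, I would report greater potency under illumination and leave the mechanism open.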